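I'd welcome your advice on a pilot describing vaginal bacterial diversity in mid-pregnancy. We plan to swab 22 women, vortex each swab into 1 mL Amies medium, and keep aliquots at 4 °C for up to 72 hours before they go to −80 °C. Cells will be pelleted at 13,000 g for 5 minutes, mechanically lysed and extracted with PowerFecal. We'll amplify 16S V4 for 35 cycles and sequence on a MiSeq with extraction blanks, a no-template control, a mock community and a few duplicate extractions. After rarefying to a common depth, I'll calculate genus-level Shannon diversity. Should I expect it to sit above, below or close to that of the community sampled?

I'm starting from what these swabs probably contain. In mid-pregnancy, most will be dominated by Lactobacillus, with genus-level Shannon diversity near zero, while a minority will hold mixed communities at roughly 1–2 in natural-log units.

My first thought is whether 72 hours in Amies could let something grow. The medium offers little nourishment, though, and the main vaginal organisms barely multiply at 4 °C. Anaerobes may lose viability, but their DNA should mostly remain in cells that still pellet, so I expect little shift.

Next I wonder about reagent contamination over 35 cycles, which would push diversity upward. Even 1% of reads spread across ten foreign genera would add only about 0.08. Vaginal swabs usually carry abundant bacterial DNA, so I'd expect less than that, and the blanks will help identify any affected low-yield samples.

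Finally, I consider unequal recovery. Mechanical lysis deals reasonably well with tough Lactobacillus walls, and standard V4 primers cover the main genera, including Gardnerella. Lactobacilli do carry more 16S copies than Gardnerella, but a twofold bias would turn a 95:5 mixture into roughly 97:3, lowering Shannon by about 0.08. More mixed samples could move by a couple of tenths in either direction, which is still small beside the difference between community types.

So I'd expect your values to sit close to those of the communities sampled, low for most women and clearly higher for those with mixed communities. I'd run the pilot as planned.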